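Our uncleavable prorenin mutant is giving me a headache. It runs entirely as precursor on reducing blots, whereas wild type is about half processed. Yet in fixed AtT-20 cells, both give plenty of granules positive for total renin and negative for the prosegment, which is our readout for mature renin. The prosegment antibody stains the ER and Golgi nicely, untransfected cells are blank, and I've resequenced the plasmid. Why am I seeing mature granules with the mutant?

Those granules most likely contain intact prorenin whose prosegment the antibody can't see. Your blot says the mutant is uncleaved, and good ER and Golgi staining doesn't establish that the epitope is accessible in granules. I'd consider these causes, in order:

1. The epitope is masked. Granule contents are tightly packed, and aldehyde crosslinking can hide one epitope while sparing another. Compare your usual protocol with cold methanol for 10 minutes, and with PFA followed by either 1% SDS for 5 minutes or citrate at pH 6 for 10 minutes at 95°C. If mutant granules turn positive, you have your answer.
2. The epitope is trimmed off. If your antibody recognises the far N terminus, a clip elsewhere in the prosegment could remove it with little change in size. Check the immunogen and try an antibody against another part of the prosegment.
3. A small pool really is processed. Granules can look bright while holding little of the total protein, although your readily detectable wild type processing makes this less likely. Lysosomes could also remove the prosegment, so costain for ACTH and LAMP1 to confirm what the puncta are.

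Alongside the retrieval test, look directly at what the granules release. Wash wild type and mutant cells, collect basal medium, then stimulate for an equal period, about an hour, with 5 mM 8-bromo-cAMP. Concentrate the media and blot with both antibodies, using PNGase F to make small shifts clearer. Stimulated release of full-length, prosegment-positive mutant supports masking. A nearly full-length band lacking the epitope indicates trimming, and a band at the mature size indicates cleavage at another site.

For now, don't score prosegment-negative granules as mature, including in wild type. Your mutant is the control that any revised staining has to pass. If none does, measure maturation by blot, or by renin activity in stimulated medium with and without trypsin activation, bearing in mind that your mutation may also impair activation by trypsin.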